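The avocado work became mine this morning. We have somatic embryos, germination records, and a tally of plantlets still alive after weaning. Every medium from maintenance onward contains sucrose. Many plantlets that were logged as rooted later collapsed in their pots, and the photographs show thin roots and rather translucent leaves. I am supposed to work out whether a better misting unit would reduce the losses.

Before pricing misters, I should question the germination sugar, since those roots were already poor at potting. Pepper embryos converted on sucrose root weakly and often die in soil, while glucose makes them sturdy. Whether avocado agrees is something I must test, as species differ. I'll germinate embryos on either 3% sucrose or 3% glucose, in three or more vessels apiece, note root girth, branching and glassiness, and wean everything under our existing mist. The winner will be the medium with the highest fraction germinating times fraction surviving.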